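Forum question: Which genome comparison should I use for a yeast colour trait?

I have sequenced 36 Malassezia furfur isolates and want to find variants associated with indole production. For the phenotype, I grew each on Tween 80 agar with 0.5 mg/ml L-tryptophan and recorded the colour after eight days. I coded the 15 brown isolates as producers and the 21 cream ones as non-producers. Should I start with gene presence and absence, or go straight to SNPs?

Best answer: Check your labels first, because either analysis will inherit their errors. At this dose, Tween 80 agar can leave capable producers pale. Pigmentation depends on strain, carbon and inorganic sulfur as well as nitrogen, so you might be mapping a response to the medium.

Rescore everything on peptone-free mDixon, with and without tryptophan. Retest cream isolates on a glucose, salts and lipid medium containing sulfate. Label an isolate low only if it grows comparably, stays pale on both and is low by LC-MS. Nobody knows how often such labels are wrong.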